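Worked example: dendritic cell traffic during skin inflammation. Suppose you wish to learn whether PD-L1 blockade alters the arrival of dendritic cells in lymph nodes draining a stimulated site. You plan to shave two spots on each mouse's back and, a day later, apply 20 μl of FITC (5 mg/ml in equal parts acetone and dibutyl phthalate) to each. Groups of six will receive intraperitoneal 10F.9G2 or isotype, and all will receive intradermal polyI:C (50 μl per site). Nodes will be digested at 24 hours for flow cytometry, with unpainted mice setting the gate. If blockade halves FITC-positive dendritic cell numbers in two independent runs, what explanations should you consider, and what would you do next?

The leading explanation is that PD-L1 blockade reduces dendritic cell migration from inflamed skin to the node. The alternatives are that fewer cells were available in the skin, or that antibody-coated cells died or were cleared. Next, count dendritic cells in treated and untreated skin, measure viability in the nodes, and test chemotaxis towards CCL21 in vitro.

These measurements separate the possibilities. Impaired departure should leave more cells in the painted skin, whereas depletion should leave fewer, and would be further supported if an Fc-silent blocking antibody had no effect. Reduced chemotaxis of viable cells would point to a direct action on their movement.

Could irritation from the paint account for the result? FITC in dibutyl phthalate does mobilize dendritic cells, but both groups receive the same paint and polyI:C, so that stimulus alone cannot produce a twofold difference. The T cell response behind contact hypersensitivity takes days to develop in previously unexposed mice. Any dependence on early inflammation falls within your question, since traffic from inflamed skin is what you set out to measure.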